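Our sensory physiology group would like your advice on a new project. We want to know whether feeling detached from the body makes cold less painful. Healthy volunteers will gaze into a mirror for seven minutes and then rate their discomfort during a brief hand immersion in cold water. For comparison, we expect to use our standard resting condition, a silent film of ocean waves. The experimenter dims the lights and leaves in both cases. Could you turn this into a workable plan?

Start by changing the resting condition, because it may produce the very state you are studying. People left to watch scenery in a dim room tend to become absorbed, and those with average or high trait dissociation also tend to develop some depersonalization/derealization (DPDR). If detachment dulls pain, your waves could dull it too and narrow the difference.

Give controls something that occupies them actively. Put an unemotional factual article on the screen, for instance one about printmaking, and say, "Please read this article until I ask you to stop." Match the mirror condition's room, light level, and duration. The waves can remain as an optional third group.

Several days before testing, measure trait dissociation, so that it is unaffected by the induction. On the day, collect distinct DPDR and absorption scores on arrival, after the seven minutes, and after immersion. Have the water bath ready beside the chair, since you may have only about ten minutes before the state subsides. You need not tell volunteers to expect facial distortions, as this does not consistently help.

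Among average and high scorers, anticipate more DPDR after the mirror and waves, little change after the article, and more absorption everywhere. Low scorers may notice no detachment.

Analyse each state measure in a mixed model with condition, time, trait, and all their interactions, allowing for repeated ratings. First compare reading against the inducing groups together, and then compare waves against mirror. Apply the same contrasts to pain. Should you also study the sense of agency, measure it both implicitly and by questionnaire, because self-reports can reflect trait dissociation even in controls.

Finally, verify that readers' DPDR stayed steady at low, average, and high trait levels. If it rose, equal pain ratings would be inconclusive. This control has only a small evidence base, drawn from outside pain research, so pilot it in your own room.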